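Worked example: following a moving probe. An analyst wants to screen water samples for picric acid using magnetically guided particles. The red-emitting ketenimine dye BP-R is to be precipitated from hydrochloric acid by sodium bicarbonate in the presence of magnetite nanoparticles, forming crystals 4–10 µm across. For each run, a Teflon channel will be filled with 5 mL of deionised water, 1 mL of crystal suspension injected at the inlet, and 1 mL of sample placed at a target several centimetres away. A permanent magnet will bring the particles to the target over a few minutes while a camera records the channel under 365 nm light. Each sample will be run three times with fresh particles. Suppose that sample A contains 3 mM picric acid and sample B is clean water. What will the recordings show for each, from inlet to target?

Tracking a fluorescent probe requires that it stay intact and emissive in the carrier liquid. BP-R crystals are precipitated by neutralising acid, so they should persist in deionised water for a few minutes, and the magnetite allows them to move. Picric acid can then dim them by protonating the dye and forming a picrate-associated, poorly emissive state.

One concern is that the sample will not stay at the target. Diffusion covers under a millimetre in a few minutes, although adding 1 mL will cause some bulk spreading. Even complete mixing into 7 mL leaves about 0.4 mM picric acid, so spreading should mainly shift where fading begins.

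Picrate also absorbs 365 nm light, with a rough absorbance of 0.5 per millimetre even at that dilution. This could contribute substantially to darkening, and so prevents assigning all of it to molecular quenching, but it acts in the same direction and only in sample A.

Both recordings should therefore show red particles leaving the inlet and following the magnet. With sample A, the emission should fade markedly as they enter the yellow zone at or somewhat before the target. With sample B, they should stay red all the way and after arrival.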